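Anyone seeking deletions in a single cell's genome would assume that every sequencing read from the affected chromosome must show the gap. Yet alignment errors make a few look normal, so insisting on unanimity throws out real deletions.

A protein analyst likewise expects trypsin to cut nearly everywhere, and searches only for peptides with at most two uncut sites. After a brief, hot digestion, many have more and are never scored. Both analysts have made a description of the typical case into a condition of entry.

**Exercise**

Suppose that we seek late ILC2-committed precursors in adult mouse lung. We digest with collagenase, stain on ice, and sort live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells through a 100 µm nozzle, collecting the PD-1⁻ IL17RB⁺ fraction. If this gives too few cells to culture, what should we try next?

**Solution**

One requirement describes progenitors in general, and such rules silently remove any class that departs from type. The α4β7 gate corresponds to the unanimity rule or cleavage limit, and dim precursors to the missed deletions or peptides. The lung could seem poorer in precursors than it is.

In marrow, α4β7 falls as IL17RB appears, whereas IL18Rα persists until after ST2 appears. Lung may behave similarly, so examine the rejects before pooling more mice. The analysts could loosen their limits, but this gate should go entirely. Select Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁻ IL18Rα⁺, then PD-1⁻ IL17RB⁺. Record α4β7 and measure how many candidates the old gate would exclude. Since their identity in lung is presumptive, culture them for five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml). True precursors should yield mostly CD25⁺ ICOS-high ILC2s.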